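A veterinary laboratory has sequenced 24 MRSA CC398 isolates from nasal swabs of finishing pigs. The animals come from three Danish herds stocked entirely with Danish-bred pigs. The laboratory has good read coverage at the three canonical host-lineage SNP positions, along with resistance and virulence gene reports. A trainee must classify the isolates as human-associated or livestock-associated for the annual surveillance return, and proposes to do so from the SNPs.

**1. When can these SNPs give a misleading answer, and does that apply here?**

They mislead where animals carry an adapted lineage other than the one the SNPs recognise. This happens in China, where a separate animal clade, including pig MRSA, types as human. Identifying it takes a tree containing regional animal genomes, supported by missing immune evasion genes and markers such as tet(L). These pigs, however, were bred and raised in Denmark. Pig CC398 there is predominantly the classic livestock lineage, which is exactly what the SNPs detect. The trainee's proposal is sound.

**2. How should the trainee carry out the classification?**

First, she should confirm that each genome belongs to CC398 and that the calls at all three positions are unambiguous. Second, she should compare them with the established livestock and human alleles, running a known reference of each lineage through the same analysis. Third, she should assign isolates with the livestock pattern to the classic livestock lineage, and recheck any mixed or conflicting calls from a pure culture. Finally, she should read the existing gene reports for consistency. Classic livestock isolates usually carry tet(M) and usually lack scn, chp and sak, although one unexpected gene does not overturn an assignment. She has no need to assemble a regional tree or derive new farm markers for this return.

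**3. Suppose all the isolates have the livestock alleles and tet(M). What should she report?**

She should report livestock-associated MRSA CC398 of the classic lineage, stating that the assignment rests on canonical SNP typing. The livestock pattern positively identifies that lineage, and the host, location and gene content all agree with it. The result describes ancestry and does not establish whether one herd infected another, but the return does not ask that. She can submit it without further analysis.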